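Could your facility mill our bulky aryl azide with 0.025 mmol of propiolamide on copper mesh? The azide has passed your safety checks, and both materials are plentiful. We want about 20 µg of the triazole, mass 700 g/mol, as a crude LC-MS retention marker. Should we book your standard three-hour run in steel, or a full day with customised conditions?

Putting hindered partners on a standard timer normally gives us pause. Slow reactions are stopped before they show what they can do, and get written off. On mesh, a bulky pair may give only about a tenth of the theoretical product in three additive-free hours, while sodium ascorbate and eight hours can give most of it.

That may well happen to your sample. It matters, though, only if you need the material or intend to judge the method by its yield, and you want just a retention marker. Your theoretical yield is 17.5 mg. A tenth is nearly ninety times your requirement, and even 1% would supply it eight times over. Leftover starting materials are distinguishable by mass.

Book the standard three hours with no additions. We'll rinse out the jar, do the usual washes and send you the crude product.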